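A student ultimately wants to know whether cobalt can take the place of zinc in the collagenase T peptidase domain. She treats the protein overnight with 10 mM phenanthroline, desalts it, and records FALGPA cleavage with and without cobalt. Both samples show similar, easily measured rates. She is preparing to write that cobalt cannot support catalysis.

**1. What produces these rates?** They combine substantial activity that escaped chelation with whatever the added metal revives.

**2. Why can't she judge cobalt yet?** Phenanthroline can leave this domain unrecoverable even by zinc, calcium or both. EDTA permits recovery when both are supplied.

**3. What should come first?** She should use 10 mM EDTA overnight, desalt, and test buffer, 10 µM ZnCl₂, 10 mM CaCl₂, and both against a supplemented mock. Since laboratories report differing outcomes, she must confirm a few-fold rise above the residual rate before testing cobalt with calcium.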